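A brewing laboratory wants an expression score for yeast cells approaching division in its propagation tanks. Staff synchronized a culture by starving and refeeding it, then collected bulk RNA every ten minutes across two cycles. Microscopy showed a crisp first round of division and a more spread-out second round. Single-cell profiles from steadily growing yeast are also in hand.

The usual approach contrasts the crispest division with later samples, but synchrony does not guarantee normal expression. Each sample combines cycling with recovery from starvation, and transcription precedes the division it supports. First-division samples may therefore favor growth genes, reversing the score. Recovery fades while cycling repeats, so choose genes that peak shortly before the second division and significantly exceed their level in the intervening growth phase. This argument extends sparse Dictyostelium evidence, so fix the yeast windows by finding when the steadily growing cells' division and growth markers peak.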